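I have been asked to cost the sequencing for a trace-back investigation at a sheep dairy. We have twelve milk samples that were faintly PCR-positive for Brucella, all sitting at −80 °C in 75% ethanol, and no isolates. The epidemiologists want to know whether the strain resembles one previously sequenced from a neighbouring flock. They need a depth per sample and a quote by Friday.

Most people would extract everything and buy more reads, assuming that ethanol leaves bacteria too leaky for selective host lysis. That would probably spend over 95% of my reads on sheep. Depletion can still reveal Brucella at a few tens of cells per mL after this storage, so I will budget around it.

I will pellet 4 mL at 16,000 × g, remove all the liquid, resuspend in 200 µL of PBS, and finish HostZERO depletion before bead beating. Support is limited to one species and one kit, so the quote must depend on a pilot with depleted and undepleted splits, unspiked milk, and milk spiked before preservation. Kit blanks go in too, since extra Pseudomonadaceae could be reagent DNA.

If BLAST-confirmed target reads per million rise well above background, that rate sets my depth. Placing a strain takes about 4,000 Brucella reads, so depth in millions equals 4,000 divided by reads per million. I will then choose the candidate genome with the fewest SNPs per covered base, promising only that strain or a close relative.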